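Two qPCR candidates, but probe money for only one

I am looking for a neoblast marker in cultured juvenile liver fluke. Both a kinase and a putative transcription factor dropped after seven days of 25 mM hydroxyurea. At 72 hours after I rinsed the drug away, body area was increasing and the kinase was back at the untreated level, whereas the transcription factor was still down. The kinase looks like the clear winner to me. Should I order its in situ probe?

Body growth and cell proliferation do not recover together in flukes treated this way. At 72 hours the animals are enlarging, yet EdU-positive nuclei can be expected to remain at a small fraction of normal. That makes the transcription factor your better prospect, while the kinase may just be following growth or the easing of drug stress.

Check before ordering. Collect treated and untreated worms on days seven and ten, giving some from every group an identical final 24-hour EdU pulse. In the rest, measure both candidates along with nanos and argonaute. Divide every treated value by the untreated value for that day. If EdU and the two markers are low on both days, buy the probe for the gene that stays low with them.

Support for this expectation is narrow, and the mRNA pattern is inferred from counts of nuclei. Should labelling return in your cultures, a real neoblast transcript should return too. To make rebound a requirement, first pilot milder exposures and longer washouts until you see proliferation restart.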